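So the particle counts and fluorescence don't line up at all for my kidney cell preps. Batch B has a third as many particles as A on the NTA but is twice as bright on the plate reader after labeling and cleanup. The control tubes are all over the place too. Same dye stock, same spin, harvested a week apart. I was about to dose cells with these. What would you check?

I'd hold off dosing. B is about six times brighter per particle, and with erratic controls, my best bet is leftover dye or dye aggregates getting through the cleanup unevenly.

The quickest check is to read A, B, buffer and your dye-only and medium-only controls together, in triplicate in a black plate at fixed gain. Include a few twofold dilutions, then put an aliquot of each prep through a fresh size-exclusion column and measure fluorescence and particles again. I'd consider these causes, in order:

- Dye carried over. Bright dye-only controls, or B losing fluorescence per particle on recleaning, point here. Use fresh columns within their rated load and collect only the early vesicle fractions. PKH and similar dyes form vesicle-sized aggregates that can survive both pelleting and columns, so those may need less dye or a density gradient.
- B contains more non-vesicle protein. Dye can label serum proteins and debris that NTA misses. Compare protein per particle and check your notes on viability and confluence at harvest. If B is much richer in protein, purify it by size exclusion before labeling.
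- The plate reading is unreliable. Scattered replicates of the same tube suggest bubbles, unequal volumes or readings near background. Dilutions that don't halve the signal suggest saturation or quenching. Reread within the linear range, and don't compare readings taken on different days with automatic gain.
- The counts are misleading. Clumping lowers particle number, and counts taken before cleanup miss any losses. Recount both finished preps in one session with identical settings, at roughly 20 to 100 particles per frame, and look for a larger size tail in B.

Go ahead once the controls are consistently low and brightness per particle agrees within roughly twofold. Dose by the post-cleanup count and normalize uptake to each prep's input fluorescence. If they still disagree, relabel unlabeled reserves side by side or use a new harvest. Make fresh dye working solution, especially for CFSE, because moisture degrades it between uses.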